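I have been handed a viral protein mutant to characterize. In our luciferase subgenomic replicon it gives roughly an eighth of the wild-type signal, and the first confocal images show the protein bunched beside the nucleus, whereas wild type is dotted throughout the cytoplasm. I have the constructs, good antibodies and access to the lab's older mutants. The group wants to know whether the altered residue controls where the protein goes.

My mutant differs from wild type in both sequence and replication level, and either could explain the bunching. I could remove replication by using a plasmid, but that might mislead me. Some hepatitis C NS5A mutants cluster from plasmids yet look normal in replicons. What I need most is unrelated mutants that replicate just as poorly.

1. I will stay in the replicon and pick two similarly impaired mutants from a functionally separate region, since neighboring substitutions might share a mechanism.

2. I will verify the match at imaging time. Relative replication is luciferase divided by its four-hour value, then divided by the same ratio for wild type. Viral protein must fall similarly too.

3. I will image wild type, my mutant, both controls and a polymerase-dead background control together, about 72 to 96 hours after electroporation. If the residue is phosphorylated, I will add a phosphomimetic. Co-staining double-stranded RNA will show whether that moves too.

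4. In randomly chosen positive cells, I will measure each punctum's shortest distance to the nuclear outline and separately count puncta. I will summarize per cell and compare independent experiments.

5. I will judge each readout against the matched controls. If they resemble wild type and mine differs, low replication alone is not the explanation. If they share the change, specificity is unproven. Fewer puncta will count for less than redistribution.

6. Cells carrying weak replicons can grow faster, so I will check confluence effects by electroporating distinguishably tagged wild type and mutant separately and seeding them on one coverslip. The tags must leave replication unchanged.

A plasmid test can follow, with either outcome checked against replicating cells. Even a specific shift will not prove that mislocalization causes the replication defect. This approach rests on NS5A, and results across labs are mixed, so I must check that my two controls behave consistently in our system.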